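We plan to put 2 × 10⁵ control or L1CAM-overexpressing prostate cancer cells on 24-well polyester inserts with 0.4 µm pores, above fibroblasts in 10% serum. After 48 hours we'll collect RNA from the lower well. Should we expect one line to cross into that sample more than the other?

Your groups may differ in a side property, and that skews a comparison whenever it can move the readout. Leftover nucleic acids, for instance, mimic binding in assays of molecular tumbling, probably by thickening the sample.

Here that property is stickiness. In a long, crowded migration assay, L1CAM cells probably hold one another above the membrane, and can seem slower even when individually faster. That is why motility comparisons need about 2 × 10⁴ cells, early fixation and a dense condition alongside.

But these cells cannot squeeze through 0.4 µm pores, singly or together. Your overexpressers may well clump, and the answer stays the same: expect neither line to cross an intact membrane. Seed 2 × 10⁵ and harvest at 48 hours as planned.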